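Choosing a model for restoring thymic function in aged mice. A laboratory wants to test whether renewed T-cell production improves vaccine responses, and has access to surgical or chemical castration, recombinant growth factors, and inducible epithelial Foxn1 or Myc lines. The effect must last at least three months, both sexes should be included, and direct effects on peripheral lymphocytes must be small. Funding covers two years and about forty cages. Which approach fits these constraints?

I would use an inducible epithelial line, choosing Myc if it is doxycycline controlled. It works in both sexes without acting directly on lymphocytes, though perhaps only a third of mice regrow their thymus, even with good reporter expression. Foxn1 is better if restoring epithelial differentiation matters most or you already have that line aged, but tamoxifen induction adds hormonal confounding.

Castration gives transient regrowth and alters peripheral immunity. IL-7 acts directly on T cells, while KGF is the best fallback but may need repeated courses.

Start ageing mice now, and pilot induction in retired breeders to check the response rate and that the effect lasts three months. Doxycycline chow at 625 mg/kg is a common starting point. Induce for two weeks at 9 to 12 months and vaccinate three to six months later.

Forty cages hold about 160 mice. Allow 30 transgenics per sex (roughly 20 responders in total) and 15 littermates per sex, all on doxycycline, leaving room for breeders, the pilot, and young and uninduced controls. Group males at weaning to limit fighting.

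Before vaccinating, classify thymi by ultrasound calibrated against pilot cell counts. Pooling dilutes the effect, so analyse enlarged, unenlarged and control mice separately as well as by genotype.

Confirm rising naive T-cell counts, including in draining nodes, which may recover poorly, then measure tetramer responses and antibody titres. Check driver activity in skin too, since keratin and Foxn1 promoters are active there.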